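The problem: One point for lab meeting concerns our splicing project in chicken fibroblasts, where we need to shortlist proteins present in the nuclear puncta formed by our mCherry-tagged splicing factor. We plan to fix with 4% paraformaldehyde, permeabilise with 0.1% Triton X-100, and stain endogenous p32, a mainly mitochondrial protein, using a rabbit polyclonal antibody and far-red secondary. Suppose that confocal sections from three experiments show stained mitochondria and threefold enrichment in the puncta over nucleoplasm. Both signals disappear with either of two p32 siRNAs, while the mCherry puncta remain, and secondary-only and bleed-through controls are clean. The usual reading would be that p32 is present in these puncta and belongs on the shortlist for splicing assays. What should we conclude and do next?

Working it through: A mainly mitochondrial protein turning up in nuclear puncta makes me wonder first about the antibody. A polyclonal could recognise mCherry, the splicing factor or another concentrated component, and correct mitochondrial staining would not exclude that. But those targets should survive p32 knockdown. Here the punctate staining disappears with two different siRNAs while the mCherry puncta remain, so cross-reaction is a poor explanation. It would require some other antigen to leave the puncta whenever p32 is depleted, which is possible but contrived.

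Could the signal be optical? The bleed-through and secondary-only controls are clean, and mCherry leaking into the far-red channel would persist after knockdown. Mitochondria above or below the nucleus could contribute haze, but I cannot see why that would repeatedly coincide with the puncta at threefold enrichment in confocal sections.

Next I consider whether real p32 could have moved during preparation. I know from general background that it is acidic and associates with basic proteins, including some splicing factors, so released protein might stick to these puncta. Knockdown would remove that signal too. However, the cells are crosslinked with 4% paraformaldehyde before they meet detergent, and the mitochondria retain their staining. Nothing suggests poor fixation, so I regard this as a small residual risk that does not justify building a live-cell reporter just to make a shortlist.

The tagged factor might also recruit p32 more strongly than its native counterpart does. That would matter for a claim about unmodified fibroblasts, but our question is which proteins occupy the puncta formed by this construct, and recruited p32 qualifies. Likewise, the survival of the puncta after knockdown suggests that p32 is unnecessary for maintaining them, while leaving its role in splicing open. Function is what the next assays are meant to test.

I am fairly confident that the usual reading is right. At lab meeting I will say that endogenous p32 is enriched in the tagged factor's nuclear puncta, and recommend that we shortlist it and proceed to the splicing assays without additional localisation experiments.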